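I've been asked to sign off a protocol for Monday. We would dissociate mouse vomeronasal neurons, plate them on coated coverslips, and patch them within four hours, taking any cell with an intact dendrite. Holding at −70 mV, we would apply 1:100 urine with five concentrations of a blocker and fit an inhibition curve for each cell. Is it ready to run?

The foot of that curve depends on seeing small fractional changes, yet nothing here says how big the starting response is. A stimulus can activate plenty of cells while driving each only weakly. When the decrement is no bigger than the baseline jitter, a fitting routine will still return a number, but largely a fit to noise.

In slices, this urine dilution gives 2–4 pA, so 20% block is about 0.6 pA. I have no reason to expect dissociation to improve that, though I can't be sure. We might well miss the low-dose effects and report a meaningless potency.

The alternative I know from slices is 17β-estradiol 3,17-disulfate (E1050), which at 10 nM gives around 500 pA in responsive apical neurons. That would make the same block 100 pA. The advantage is unexplained and thinly documented, so I can't assume that it survives enzyme treatment.

Monday therefore becomes a pilot. I'll dilute E1050 to 10 nM that morning, match the DMSO, and locate responders by calcium imaging, since they may be one cell in ten or fewer than one in a hundred, and I'll have no layers to guide me. I'll give 5 s pulses at −70 mV. If I see hundreds of picoamperes, stable over repeats, we'll collect the curves with E1050, normalising each cell to its own control.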